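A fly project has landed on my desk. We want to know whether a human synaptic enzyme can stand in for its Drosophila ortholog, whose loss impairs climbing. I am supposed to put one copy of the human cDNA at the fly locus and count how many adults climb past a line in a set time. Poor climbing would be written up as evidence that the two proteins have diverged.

The usual approach is to keep the host promoter and 3′ UTR, verify the DNA and RNA, and blame any failure on the protein, but those checks do not show that enough protein is made. In C. elegans, human PTEN placed this way at daf-18 can look like a null. Yet it rescues at least partly at the same locus when the native promoter is combined with an upstream GFP::T2A, the unc-54 3′ UTR and a selection cassette left in place. The responsible element is unknown. That is one worm gene, so for flies it gives me a reason to check my construct, though no ready-made recipe.

I will first compare the reference human knock-in with wild type and a matched null in one climbing session. Should it fail despite a correct sequence and transcript, I will overexpress the cDNA in neurons of that null. Rescue there would justify redesigning the knock-in's expression, without promising that one copy will suffice. Another failure would send me to measure the protein.

I am adding the overexpression line to the plan, and I will not claim divergence from the knock-in alone.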